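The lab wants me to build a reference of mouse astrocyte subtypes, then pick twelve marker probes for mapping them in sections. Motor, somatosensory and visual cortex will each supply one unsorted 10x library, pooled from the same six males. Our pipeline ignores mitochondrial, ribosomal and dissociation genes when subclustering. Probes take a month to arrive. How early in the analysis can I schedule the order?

Differences between animals needn't hold me up, since the same mice supply every region.

However, each source of material has a preparation all to itself. In that arrangement, a signal introduced during preparation makes an excellent label for the source, and marker selection rewards it. A gene inflated in the visual cortex library could both create a "visual" subtype and top its marker list. I'd spend probes and a month looking for a pattern absent from the tissue.

So the order has to wait for one more round of analysis. Cmss1 and Cdk8 would pass for respectable probe targets, but either can be lifted across a whole mouse library and bend the subclustering. I'll put them on the ignore list together with Gm42418 and Malat1. While I still have all the cells, I'll also compare each pair of libraries type by type. Scattered, unrelated genes that differ more than twofold in the same direction in every type go on the list too, while coherent programs stay.

Then I'll subcluster with and without the listed genes among the variable features. I can order once I know which subtypes persist, choosing their probes from markers outside that list.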